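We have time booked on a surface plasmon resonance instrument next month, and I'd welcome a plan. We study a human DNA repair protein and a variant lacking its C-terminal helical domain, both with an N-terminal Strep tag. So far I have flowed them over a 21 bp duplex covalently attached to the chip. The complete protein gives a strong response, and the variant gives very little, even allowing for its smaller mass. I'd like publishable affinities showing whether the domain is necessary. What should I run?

Spend the time before your booking making untagged versions of both proteins. Your tag could be blocking a secondary DNA-binding surface. The complete protein would barely notice, but the variant might depend on that surface entirely. Identical tagging therefore doesn't guarantee a fair comparison, even if the tag is harmless on the complete protein.

1. Predict DNA-binding residues along the entire sequence, ends included, and position a cleavable tag away from likely contacts.
2. Purify both proteins and cleave them, then remove free tag, protease and uncleaved material. If cleavage fails, prepare both with C-terminal tags to compare with your existing pair.
3. Immobilize 20, 40 and 60 bp duplexes of matched GC content at low density, keeping a blank reference surface. Longer DNA accommodates several contacts and can expose a contribution that short DNA hides.
4. Inject replicate concentration series of the original and new pairs in the same buffer. Fit reference-subtracted equilibrium responses for KD, treating it as apparent if several proteins can occupy one duplex. Where binding is too weak to fit, give a lower bound.
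5. For every length and tagging state, compute R = KD(variant)/KD(complete). Next compute R(tagged)/R(untagged). A value further from one than replicate error allows means the tag alters the cost of the deletion. In that case, base your conclusion on the untagged proteins.
6. Check oligomeric state, for example by gel filtration with light scattering. The deletion might disrupt a dimer, which can itself change binding.

Describe the domain as necessary only if the variant fails to bind whatever the tagging and DNA length. If it binds more weakly, say that the domain contributes, and specify at which lengths. Should you manage only the present constructs, limit the claim to those fusions and say that tag interference is untested. The evidence for this artefact is narrow and its frequency unknown, so let step 5 tell you whether it affects your protein.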